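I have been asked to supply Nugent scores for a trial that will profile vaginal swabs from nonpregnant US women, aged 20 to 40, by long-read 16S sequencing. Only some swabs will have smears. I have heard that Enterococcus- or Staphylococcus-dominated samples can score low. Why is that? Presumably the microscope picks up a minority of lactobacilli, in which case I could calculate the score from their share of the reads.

The usual conversion gives four points for missing lactobacilli and none for cocci, yet these communities often score 0–3. My explanation is plausible, since slides count cells and reads give proportions, but sequencing could instead be exaggerating the cocci. Neither idea is firm enough to support a formula. I will tabulate blindly read smears separately for each genus, one per woman, to see whether the pattern holds on our platform. Then I will try those frequencies as predictions and test them on fresh blind slides. Where pairs are scarce, samples without smears will stay unscored.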